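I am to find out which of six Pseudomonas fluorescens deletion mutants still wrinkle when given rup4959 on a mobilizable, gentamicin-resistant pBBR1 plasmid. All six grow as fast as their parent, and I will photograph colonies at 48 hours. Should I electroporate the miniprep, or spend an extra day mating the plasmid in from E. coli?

Slow growers might wrinkle too late, but the matched growth rates dispose of that. What bothers me is that my evidence will be something failing to happen after I add a construct. Selection vouches only for the marker, so a construct damaged on arrival can look like a host that cannot respond.

Electroporation reportedly rearranges pBBR1 plasmids carrying rup4959 in P. putida, while conjugation does not. The evidence is thin and the cause unknown, so in P. fluorescens I can only suspect it. Still, a dead cyclase would give smooth colonies, and I would call a dispensable gene essential for wrinkling.

I'll mate, then: recipient, donor and pRK600 helper overnight on a filter, with wild-type and empty-vector matings alongside, checking that no parent grows alone on the selection plates. I'll score at least 50 exconjugants per strain. For any smooth mutant, I'll compare its plasmid with the original by digestion, cure it, mate again and score another 50. If it stays smooth, I'll complement the deletion before naming the gene.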